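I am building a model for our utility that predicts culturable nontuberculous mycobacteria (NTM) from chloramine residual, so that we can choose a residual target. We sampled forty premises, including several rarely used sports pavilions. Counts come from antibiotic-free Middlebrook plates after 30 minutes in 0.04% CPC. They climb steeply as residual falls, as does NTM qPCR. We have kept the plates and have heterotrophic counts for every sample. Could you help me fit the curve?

Your response variable needs checking first. Stagnant, low-residual water often carries so many bacteria that CPC survivors crowd the agar. The NTM share can slide from 75% or higher at clean premises to below 10% at those with the largest counts. Your slope, and hence your target, could largely describe other organisms. The qPCR trend cannot exclude this, as the same conditions favor both.

Begin by plotting heterotrophic counts against residual, since they reveal vulnerable samples better. Distrust points in the thousands of CFU/mL, treating that as an approximate guide.

Next, identify at least 10% of colonies per sample, chosen randomly, with extra picks where NTM are rare. Use bead-beating extraction and MALDI-TOF with a mycobacterial library and positive control. Sequence whatever remains unnamed.

Fit the curve to presumptive CFU/L × (NTM isolates ÷ isolates analyzed), calculated separately for every sample. For zero NTM among n picks, use about 3/n as the fraction's upper bound.

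Finally, flag low adjusted counts with high qPCR as compromised, because competitors may have masked NTM. Fit with and without them, and resample if the target shifts.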